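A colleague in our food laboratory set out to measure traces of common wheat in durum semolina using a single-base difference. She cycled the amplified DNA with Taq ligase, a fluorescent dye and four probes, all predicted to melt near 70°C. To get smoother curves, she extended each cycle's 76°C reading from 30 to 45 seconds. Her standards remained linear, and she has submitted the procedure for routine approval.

Make the reading as brief as the cycler reliably permits, and trim one probe per strand to melt at 65–67°C. Although 76°C exceeds the predicted probe Tms, the ligase probably still joins probes that bind fleetingly. These products multiply, making pure durum resemble slightly adulterated semolina. An additional ten seconds can raise detection and quantification limits about threefold without spoiling linearity or efficiency. That estimate has little independent support, so before approval she should remeasure both limits at the long and short timings, using standards and about 25 pure durum samples.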